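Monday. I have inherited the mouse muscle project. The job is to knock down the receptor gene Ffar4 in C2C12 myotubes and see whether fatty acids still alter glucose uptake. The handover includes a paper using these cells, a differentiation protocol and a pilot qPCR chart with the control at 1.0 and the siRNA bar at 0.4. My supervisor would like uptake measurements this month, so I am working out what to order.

The chart has no raw Ct values. Its control would read 1.0 whether the transcript was plentiful or barely detectable, so I cannot yet tell whether there is anything to silence. The paper does not settle that either.

Before ordering, I will gather untreated C2C12 samples from several RNA-seq projects that had no interest in Ffar4. I need myotubes, since differentiation could switch the gene on. For each sample I will divide Ffar4 by the protein-coding sum and multiply by a million, checking that Tbp is comfortably detected. Repeated values under roughly one would make me propose another model straight away.

That cutoff is only a guide, and our stock could differ. I will run intron-spanning qPCR on our myotubes beside mouse colon RNA as a positive, with no-template and no-reverse-transcriptase wells. A Ct around 35, or five or more cycles behind Tbp, would worry me. Any antibody must distinguish positive from negative lysates.

Uptake assays wait for clear expression. Otherwise I could compare overexpression with empty vector, though that would show only what the receptor can do, leaving its normal role open.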